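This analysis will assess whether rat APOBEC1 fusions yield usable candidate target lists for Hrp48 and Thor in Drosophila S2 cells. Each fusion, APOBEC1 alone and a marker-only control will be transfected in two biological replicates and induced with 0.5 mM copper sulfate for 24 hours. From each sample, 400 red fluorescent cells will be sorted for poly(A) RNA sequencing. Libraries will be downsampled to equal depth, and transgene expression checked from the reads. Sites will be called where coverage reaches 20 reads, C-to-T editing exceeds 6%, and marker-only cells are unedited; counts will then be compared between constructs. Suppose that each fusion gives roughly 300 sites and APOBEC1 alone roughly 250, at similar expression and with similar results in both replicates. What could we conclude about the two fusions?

Let's start with what each control removes. The marker-only cells exclude sequence variants and endogenous changes that resemble editing. APOBEC1 alone tells us how much editing we get without either RNA-binding protein attached. At matched depth and similar expression, that is 250 sites against 300, so each fusion gives only about 1.2 times the background. If the background carried over unchanged, roughly five in six fusion sites would be explained without any targeting.

Could similar totals hide different sites? In principle, fusion could suppress free-enzyme editing and redirect the enzyme to real targets, so we cannot treat the subtraction as identifying 50 targets and 250 false calls. But to rescue the lists, much of the background would have to disappear and be replaced by a similar amount of specific editing, for both proteins. That is possible, but the simpler explanation is that all three constructs mostly edit accessible cytidines in favourable contexts on well-covered transcripts. We can check with the existing reads by comparing editing fractions at sites covered in every sample. Mere non-overlap of the lists would be weak evidence, because at 20 reads just two edited reads pass the cutoff.

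Could we be missing real activity? Libraries from 400 cells and a 6% threshold will lose weakly edited or scarce transcripts. Those limits apply to all constructs, though, and strong targeting should still stand out on abundant transcripts. Matching transgene RNA also doesn't guarantee equal amounts of active protein, which leaves the cause of poor performance open.

We would conclude that neither fusion has shown useful editing above APOBEC1 alone under these conditions, and we should not use the roughly 300 sites as candidate target lists. Only a reproducible subset with clearly higher editing than the enzyme control would merit follow-up. This says nothing against Hrp48 or Thor associating with RNA, and if no such subset emerges, we should try another editor, such as the ADAR catalytic domain.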